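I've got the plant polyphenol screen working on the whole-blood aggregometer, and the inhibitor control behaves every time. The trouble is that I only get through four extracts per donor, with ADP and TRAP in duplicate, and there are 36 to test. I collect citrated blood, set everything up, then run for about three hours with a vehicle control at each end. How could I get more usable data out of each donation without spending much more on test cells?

I would drop the duplicates and screen with one agonist first, then spend the saved cells confirming hits. The 16 cells you now use on four extracts would cover 16. If yours is a Multiplate, each cell already has two electrode pairs to flag bad measurements, and a second donor tells you more than a second cell.

Use ADP for the first pass, at a concentration giving roughly 70 to 80% of the maximal response, since strong stimulation hides modest inhibition. This could miss extracts selective for the thrombin receptor pathway, so if those matter, keep both agonists as singles and test eight extracts per donation.

Set everything up before the draw, including dilutions, thawed agonists and the warmed instrument, so that you can start after a 30-minute rest. Fill every channel and stagger preincubations so the next batch is ready as one finishes. Aim to finish within about two hours of collection, because responses in citrate decline with time. Run a vehicle at least every second batch and express each result relative to the controls nearest in time. Keep one inhibitor control per donor, and match the solvent throughout, ideally at 0.1 to 0.2% if it is DMSO.

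At 12 extracts per donation, six donations would test all 36 in two donors, using 72 cells plus controls, against 288 for the same coverage now. Change the running order for the second donor. Set a hit threshold beforehand, perhaps 30% inhibition if that clearly exceeds your vehicle scatter, then test hits with both agonists at three concentrations in at least three donors.

If you have a plate reader and shaker, 96-well aggregometry in platelet-rich plasma could screen all 36 from one donation and reserve the test cells for confirmation. It needs some optimisation and extract-only blanks, as polyphenols can colour or precipitate plasma. I would avoid pooling extracts, because weak effects add up and hits become hard to trace.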